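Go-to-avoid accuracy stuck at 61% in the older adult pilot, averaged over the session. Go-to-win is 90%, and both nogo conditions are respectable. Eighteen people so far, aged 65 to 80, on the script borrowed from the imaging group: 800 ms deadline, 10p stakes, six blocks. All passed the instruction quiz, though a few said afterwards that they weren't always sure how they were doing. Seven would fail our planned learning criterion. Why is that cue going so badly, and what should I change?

My best bet is the 800 ms deadline. Loss cues slow responding, so older adults can choose correctly but press too late, and the resulting loss teaches them that pressing doesn't work. Check whether go-to-avoid reaction times bunch against the cutoff, and count late presses if they were logged. I'd extend the window to 1,500 ms and add a "too slow" message during practice.

Unclear feedback comes next, given their comments. Successful avoidance earns nothing, which can look like no feedback at all. If presses are timely but stay infrequent, show "No loss" or "Lost 10p" explicitly and add avoidance practice with separate cues. Check too whether the imaging script withholds feedback in any blocks. That can reduce pressing for loss cues, at least in young adults, though it would probably explain only a few points of your gap. If so, score those blocks separately and judge learning on the ones with feedback.

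The average could also hide slow learning, so plot each person by block. If they reach 75 to 80% by the end, judge learning on the last two feedback blocks.

Some of this gap is the ordinary Pavlovian bias, so don't expect it to vanish, and avoid a criterion that excludes people for showing it. Base exclusions on go-to-win performance or on pressing always or never.

Try the longer window and clearer feedback in six to eight new people, logging every late press. If timeouts persist, set individual deadlines from practice reaction times.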